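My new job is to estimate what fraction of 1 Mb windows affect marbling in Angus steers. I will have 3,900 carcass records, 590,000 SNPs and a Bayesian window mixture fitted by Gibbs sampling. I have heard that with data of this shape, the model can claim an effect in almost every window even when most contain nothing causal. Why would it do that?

I have about 150 SNPs per record. At that ratio, with simulated cattle traits of moderate heritability, a model with one shared effect variance does include almost everything when only a tenth of windows are causal. The likeliest reason is that the spare windows get in by soaking up residual noise. At around a dozen SNPs per record, it finds the right proportion, P.

Could I give each window its own variance? No, because a window could then be silenced without being excluded. P would sit near my starting value at either density.

What I need most is a test where I know the answer. I will simulate a few traits on these 3,900 steers, with known P, a few hundred common causal variants and a heritability like marbling's. Real marbling may involve rarer variants, so I will add traits with those too.

Next I will pick about 50,000 evenly spaced SNPs and fit the shared-variance model to both panels, starting at 0.04 and 0.4. A panel passes only if it returns the P that I put in. Two chains can happily agree on an inflated number.

Within an included window of m SNPs, each SNP gets inclusion probability k/m, capped at one. I will use k = 10 on the thinned panel, where it recovers P better than 2, and k = 2 on the dense one. My prior mean for the effect variance will be Va/(H × P₀ × W × k), using additive genetic variance Va, mean heterozygosity H, starting or fixed proportion P₀ and window count W. Half that is the scale for a scaled inverse chi-square prior with four degrees of freedom.

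If the dense panel passes, I will estimate directly, and if both fail, I will present several assumed values. If only the thinned panel passes, I will try fixing its estimate in the dense run, comparing that with a true-P run on my simulated traits before I touch marbling.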